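Dear student,

Anyone skimming PCR results from sheep nasal swabs might declare a flock nearly free of mycoplasma. Dilute the extracts, though, and more carriers appear, because something in them, possibly background DNA, holds the reaction back. A test can work beautifully on clean controls and still be muffled by real samples. Now to your plan.

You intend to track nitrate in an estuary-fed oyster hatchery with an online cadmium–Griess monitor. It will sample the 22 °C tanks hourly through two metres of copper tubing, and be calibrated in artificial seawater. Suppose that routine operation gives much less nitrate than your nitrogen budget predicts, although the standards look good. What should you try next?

Consider what the water collects while waiting to be measured. An inhibitor gathered on the way makes plenty look like little. Your tubing may supply what the swab supplies, tempting you to invent a nitrogen sink. Copper intakes can lower estuarine readings by 20–90%, probably because thiols and chloride preserve Cu(I), which destroys the diazonium intermediate before colour develops. For your tanks that remains a suspicion.

The sheep tester has to dilute, but you can remove the source. Run the same fresh tank water through copper and all-plastic lines, in replicate, allowing an hour's standing. If copper is responsible, the plastic line should read higher. Plain artificial seawater may show nothing, even with Cu(II) added, so include 8 mg/L glutathione in any synthetic nitrate challenge. Then keep the plastic line, with a polymer filter that you change regularly.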